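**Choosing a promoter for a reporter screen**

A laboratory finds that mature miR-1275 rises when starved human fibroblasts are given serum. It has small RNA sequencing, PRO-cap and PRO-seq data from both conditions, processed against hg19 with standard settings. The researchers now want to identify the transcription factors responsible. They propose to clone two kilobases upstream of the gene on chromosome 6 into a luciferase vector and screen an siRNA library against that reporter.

A screen begun at once could identify regulators of a promoter that supplies little of the RNA. Assemblies such as hg19 lack most ribosomal DNA (rDNA), and both miR-1275 and miR-4466 match transcribed rDNA as well as chromosome 6. The source should therefore be established before anything is cloned.

1. Locate every match to the mature sequence in a telomere-to-telomere assembly. A search with the annotated hairpin can overlook sources with different flanks.
2. Return to the raw reads, allowing multiple alignments and switching off rDNA filtering. Quantify against the annotated locus, housekeeping controls and one complete rDNA unit of about 45 kilobases. Signal on that unit represents many copies pooled together.
3. Examine PRO-cap starts and PRO-seq 3′ ends on the appropriate strand, distinguishing loci by reads that run past the shared sequence. For miR-1275, the rival source is a 50-nucleotide spacer promoter transcript. Verify the boundaries in another cell type.
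4. For matches within the transcribed spacer, such as miR-4466, precursor transcription obscures run-on data. Use NET-seq with α-amanitin and rRNA depletion to seek reproducible peaks of about 50 nucleotides with predicted hairpins.
5. Delete the annotated hairpin, confirm the edit by sequencing, and compare mature RNA in clones and parental cells, with and without serum. Include a synthetic pool lacking the target as a blank. The fraction remaining estimates other sources' mature output divided by total mature output.

The last step carries most weight. Intense transcription does not prove that repeats supply mature RNA, and neither repeat counts nor Dicer depletion can settle the matter. Loss of the annotated gene can remove miR-1275 signal altogether, but results are mixed across laboratories and need checking in the cells at hand.

If the serum response disappears with the deletion, chromosome 6 is the place to seek the promoter. If it persists, the proposed reporter may miss the regulation of interest.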